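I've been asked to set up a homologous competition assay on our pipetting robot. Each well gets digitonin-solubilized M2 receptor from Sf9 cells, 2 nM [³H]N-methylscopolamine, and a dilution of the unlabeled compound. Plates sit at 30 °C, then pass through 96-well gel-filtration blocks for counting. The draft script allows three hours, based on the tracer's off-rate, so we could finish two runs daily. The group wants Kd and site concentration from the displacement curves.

The robot changes the handling, but the receptor, ligand, and temperature are the combination known to overshoot. Binding tops out around 20 minutes and then sinks to a level that holds between 9 and 21 hours. The likely reason is a gradual move to lower affinity, invisible in a single-exponential off-rate. My conversion, Kd = IC50 − [tracer], assumes equilibrium, so three-hour plates won't do.

I'll rewrite the script for about 15 hours in sealed plates. First I need wells at total ligand concentrations of 2, 10, and 50 nM, bracketing the expected Kd of roughly 10 nM. I'll harvest them frequently in the first hour and again at 3, 6, 9, 15, and 21 hours, subtracting blanks each time.

Someone will see the lower overnight counts and say the protein died. What matters is whether the fall stops. Leveling off above zero favors redistribution, whereas an unending slide points to inactivation. I'll accept 15 hours once all three concentrations are flat there and their endpoints match a separately prepared full curve.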